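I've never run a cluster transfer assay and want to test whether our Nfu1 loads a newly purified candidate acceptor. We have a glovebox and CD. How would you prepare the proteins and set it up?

I'd mix holo-Nfu1 with reduced apo acceptor, follow the CD, then separate them to confirm where the cluster went. Keep everything anaerobic, in 50 mM Tris, 150 mM NaCl, pH 8.

1. Reconstitute 100 to 200 µM Nfu1 with 5 mM DTT and four equivalents each of ferrous ammonium sulfate and sodium sulfide for two to three hours. Gel filter, then measure iron and protein, expecting about one [4Fe-4S] cluster per dimer.
2. Treat the acceptor overnight with 10 mM EDTA and 5 mM DTT, then desalt thoroughly. Even colorless protein can carry stray metal on its cysteines.
3. Record 300 to 700 nm reference spectra of donor, apo acceptor and chemically reconstituted acceptor in a sealed 1 cm cuvette.
4. Mix 40 µM acceptor with 1.5 donor clusters per expected site and 1 mM DTT. Scan immediately, then every five minutes for one to two hours at room temperature.
5. Separate by affinity tag or size, and measure iron and absorbance for both proteins.

Run donor alone to check its stability, and acceptor with equivalent free iron and sulfide to test for reassembly. Loading that survives 0.1 to 1 mM EDTA, while that control is suppressed, supports direct transfer.

CD from [4Fe-4S] clusters can be weak, so use acceptor activity or EPR if the change is ambiguous. Before trusting a negative, check that your donor activates apo-aconitase, and consider whether the candidate needs a partner protein. If it won't load and runs as a dimer, metal might still bridge its cysteines. Try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, then desalt and recheck size and loading.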